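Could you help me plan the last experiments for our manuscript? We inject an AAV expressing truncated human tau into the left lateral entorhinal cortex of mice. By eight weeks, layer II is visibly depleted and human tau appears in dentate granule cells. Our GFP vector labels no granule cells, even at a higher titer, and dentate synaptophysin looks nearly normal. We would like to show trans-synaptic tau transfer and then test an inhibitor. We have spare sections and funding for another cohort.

Spend that cohort on finding out whether the granule cells received tau or its gene. With layer II dying, AAV released from terminals is a leading explanation and could account for all your labeling. Your GFP result does not favor tau transfer at any titer, because those axons stayed intact.

1. Establish a damaging dose and a sparing dose. Calculate layer II survival as 100 times the left count divided by the right count. Examine lateral perforant terminals with zinc staining, since sprouting by other fibers can keep synaptophysin looking normal.

2. Run four groups: each tau dose alone, GFP alone, and GFP mixed with the damaging tau dose. The mixture matters most, because it places the reporter in a dying pathway. Use one capsid, promoter and survival time, and give both GFP groups equal total particles.

3. Immunostain for GFP so that you catch faint cells. If granule cells contain it only in the mixed group, regard the spread as nonspecific and suspect escaped vector. If they contain only tau despite equivalent degeneration, your hypothesis gains support.

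4. Look for local production. Start in situ hybridization for transgene RNA on your spare sections, and assay vector genomes in isolated granule cells. Whole dentate samples would include entorhinal axons. Tau in cells lacking both nucleic acids supports protein transfer. Do not skip this step, because the evidence for vector release is thin and indirect, and downstream GFP could itself be leaked protein.

5. When you test the inhibitor, measure pathway survival and transgene expression too. Simply protecting terminals could reduce vector escape and lower your count.

Until then, write that granule cells contained human tau after entorhinal degeneration, and that your data do not separate movement of protein from movement of vector. Neither outcome would disprove tau propagation in disease.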